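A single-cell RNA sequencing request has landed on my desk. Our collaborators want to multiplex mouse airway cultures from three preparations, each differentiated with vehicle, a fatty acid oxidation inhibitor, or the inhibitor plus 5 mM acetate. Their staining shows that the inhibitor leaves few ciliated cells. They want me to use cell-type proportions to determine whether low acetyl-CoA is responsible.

Suppose the supplemented cells also fail to reach the ciliated cluster. I could not interpret that, however deeply we sequenced. Even pH-adjusted acetate or citrate can arrest differentiation at this dose, so successful acetyl-CoA delivery could look like failure. Feedback on oxidation might be why, though that is unproven.

I will request acetate-only inserts from every preparation, balanced for sodium and pH, and have them stained before any sequencing or metabolite work. Their ciliated fraction is roughly the best the combination can achieve. If it sits near the inhibitor's, we need a gentler dose, and we may not find one.

I will also ask for an SLC25A1 inhibitor arm and an ATP citrate lyase inhibitor arm, treated from airlift to about day 10. These ask whether losing cytosolic acetyl-CoA is enough to shrink the ciliated cluster. It can be, but the literature is inconsistent, and their cultures need their own test. Before calling an unchanged cluster negative, I want evidence of lowered histone acetylation in sister inserts and an attempt with knockdown or BMS-303141.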